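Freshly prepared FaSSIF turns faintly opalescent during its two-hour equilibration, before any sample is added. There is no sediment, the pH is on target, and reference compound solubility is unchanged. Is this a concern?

No, faint opalescence is normal for FaSSIF. The bile salt and lecithin form small colloidal aggregates that scatter light, and the two-hour equilibration is there to let those structures settle to a consistent size. With no sediment, the correct pH and unchanged reference solubility, you can go ahead and use it.

Keep it covered and use it within the supplier's stated period, usually 48 hours at room temperature for medium made from powder. There is no need to filter it to improve its appearance. If you measure by UV, blank with the same batch at the same age and temperature, since the scattering can raise the baseline slightly.

Make a fresh batch only if it becomes distinctly milky, develops particles or an off smell, or the pH or reference solubility drifts.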